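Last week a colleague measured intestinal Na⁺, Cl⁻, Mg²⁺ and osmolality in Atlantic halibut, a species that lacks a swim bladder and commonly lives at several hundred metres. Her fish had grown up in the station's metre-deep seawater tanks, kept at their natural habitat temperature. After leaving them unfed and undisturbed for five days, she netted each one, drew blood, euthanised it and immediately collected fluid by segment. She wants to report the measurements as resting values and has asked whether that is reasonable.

Immediate dissection is standard, and it can mislead when a fish has just been dragged up from depth. The ascent probably forces seawater into the intestine, raising anterior salt and diluting Mg²⁺ in a pattern that imitates absorption. Such fish need to recover first.

These halibut, however, came from shallow tanks where they were already resting at habitat temperature. They underwent no ascent, so a recovery group would add nothing. Her sampling is appropriate. She should compare segments as usual, accounting for repeated samples within fish, and report resting values for tank-reared halibut.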